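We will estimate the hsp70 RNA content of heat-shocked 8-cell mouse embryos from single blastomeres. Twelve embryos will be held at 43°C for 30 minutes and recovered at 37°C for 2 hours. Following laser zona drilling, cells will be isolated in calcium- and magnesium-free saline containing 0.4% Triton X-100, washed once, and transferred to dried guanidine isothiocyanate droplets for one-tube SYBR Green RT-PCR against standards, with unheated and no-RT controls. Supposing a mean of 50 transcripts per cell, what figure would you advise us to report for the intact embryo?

Multiplying by eight assumes that each blastomere keeps its RNA. Laser drilling aimed at the zona should disturb that little, and brief handling should induce little hsp70 beside a 43°C shock. The isolation medium is the real problem. At 0.4%, Triton X-100 is roughly 25 times its critical micelle concentration and will dissolve plasma membranes within seconds to minutes. Cytoplasmic RNA will escape and be washed away, leaving mostly nuclei and debris. Neither control measures this loss.

Do not report 400, which is probably a substantial underestimate. No reliable whole-embryo figure follows from these samples. Repeat the isolation without detergent, or lyse intact embryos directly in the guanidine.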